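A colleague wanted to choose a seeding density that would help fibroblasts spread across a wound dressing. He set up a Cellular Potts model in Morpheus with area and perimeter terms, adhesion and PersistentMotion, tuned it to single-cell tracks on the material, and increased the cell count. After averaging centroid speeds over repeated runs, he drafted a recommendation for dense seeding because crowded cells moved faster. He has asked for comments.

The recommendation should wait until you know that the simulated cells remain intact. These settings can let them shatter and pass between the pixels of their neighbours, which exaggerates crowded speeds however many runs you average. Colour cells individually and count their connected pieces at each density, allowing for boundary wrapping. Then repeat the series, adding only ConnectivityConstraint, and verify that solitary fibroblasts still move realistically. Crowding may now slow the cells. If the advantage goes away with the fragmentation, it offers no support for dense seeding.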